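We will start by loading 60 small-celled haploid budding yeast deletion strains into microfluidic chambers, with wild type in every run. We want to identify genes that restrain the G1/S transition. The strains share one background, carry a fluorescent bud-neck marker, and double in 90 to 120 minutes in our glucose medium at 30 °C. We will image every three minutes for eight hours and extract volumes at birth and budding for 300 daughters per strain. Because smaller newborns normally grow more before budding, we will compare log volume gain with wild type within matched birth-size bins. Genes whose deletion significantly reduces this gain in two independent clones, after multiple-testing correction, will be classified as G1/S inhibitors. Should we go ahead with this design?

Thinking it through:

A daughter that gains less volume before budding may have passed Start early, but is that the only way to gain less? For roughly exponential growth, log volume gain equals the specific growth rate multiplied by the time from birth to budding. A strain doubling in 120 minutes grows at about three quarters the rate of one doubling in 90. If both wait 40 minutes, their natural log gains are 0.23 and 0.31. That is a 25 percent reduction with no change in timing.

Wouldn't size control make the slower cell wait until it caught up? A perfect size threshold would, but budding yeast compensates only partly, and slower growth also tends to lower budding size. Even if my slow daughter waited 48 minutes, it would gain only 0.28, so a deletion that delays budding could be scored as removing an inhibitor. Small mutants often have ribosome or nutrient signaling defects, making this a realistic risk. A second clone would reproduce the effect, and 300 daughters could easily make it significant.

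Could birth size itself mislead me? Matched bins handle that wherever the distributions overlap, and wild type in every run should accumulate enough small daughters for most comparisons. What about measurement error hiding a real hit? Three-minute frames blur each interval by a minute or two, which averages down to very little across hundreds of cells. The shared marker and concurrent controls also make a strain-specific imaging bias unlikely.

I would go ahead with the imaging but change the classification rule, because I am fairly confident it risks mistaking slow growth for lost restraint. Call a gene a candidate G1/S inhibitor only if its deletion both reduces volume gain and shortens the time from birth to budding at matched birth size. Also extract each daughter's G1 growth rate, and leave strains unassigned when slower growth alone accounts for their reduced gain. Both measurements are available from the planned movies.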